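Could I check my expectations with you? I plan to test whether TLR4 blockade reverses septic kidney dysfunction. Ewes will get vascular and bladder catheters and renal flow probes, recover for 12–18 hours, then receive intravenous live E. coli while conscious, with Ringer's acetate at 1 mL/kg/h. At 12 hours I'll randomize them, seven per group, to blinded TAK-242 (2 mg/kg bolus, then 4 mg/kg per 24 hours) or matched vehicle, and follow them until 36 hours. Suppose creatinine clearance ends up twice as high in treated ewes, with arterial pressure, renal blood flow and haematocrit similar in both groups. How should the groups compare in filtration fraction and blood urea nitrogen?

Filtration fraction should be about twice as high in the treated ewes, and blood urea nitrogen should be lower. Similar renal blood flow and haematocrit mean similar plasma flow, so doubling filtration doubles the fraction filtered. I'm taking creatinine clearance as filtration rate here. Could tubular secretion distort that? A little, but hardly enough to create a twofold gap. With pressure and flow matched, the difference points to something within the kidney, such as arteriolar balance, glomerular permeability or tubular back pressure.

Better filtration also clears more urea. I wouldn't expect an exact halving, though, because urea accumulates before treatment, adjusts slowly, and also depends on production and reabsorption.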